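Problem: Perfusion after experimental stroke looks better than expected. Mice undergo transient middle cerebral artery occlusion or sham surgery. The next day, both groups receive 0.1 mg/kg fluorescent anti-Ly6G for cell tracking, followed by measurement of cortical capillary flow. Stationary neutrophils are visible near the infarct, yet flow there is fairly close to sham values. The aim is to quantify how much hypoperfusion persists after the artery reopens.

Possible cause: The tracking antibody may have reopened some capillaries. At this non-depleting dose it can increase flow in amyloid mice without doing so in healthy ones, probably by weakening neutrophil attachment. Shams likewise have few obstructions, so injecting them too would not cancel the effect. Remaining stalls do not rule out partial rescue. Even the amyloid findings are limited and vary by laboratory, so in stroke this is a possibility you must test.

Remedy: Take your reported flow values before the antibody goes in, or from mice that never receive it. Score stalls at that stage as fixed gaps in fluorescent plasma.

Check: Give stroke and sham mice antibody or vehicle, following the same regions from baseline through the normal session. Vehicle matters because post-stroke flow changes by itself. Test for a surgery-by-treatment interaction.

Existing data: With a calibration matched for age and time after surgery, estimate the untreated deficit as 1 − (1 − d)(1 + w)/(1 + a), carrying through the uncertainties. Here d is the observed fractional deficit, and a and w are the fractional antibody responses in stroke and sham mice. Otherwise, label the result as post-antibody and probably too small.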